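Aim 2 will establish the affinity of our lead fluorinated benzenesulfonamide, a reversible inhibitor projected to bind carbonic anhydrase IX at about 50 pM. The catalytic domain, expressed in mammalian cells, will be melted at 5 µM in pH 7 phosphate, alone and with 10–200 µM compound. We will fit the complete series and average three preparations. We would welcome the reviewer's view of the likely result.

Review. This aim applies an equilibrium analysis to binding so strong that exchange could be slower than the experiment. Under those circumstances, a response may cease to grow once each site has a partner. The equations still count all the excess ligand as necessary for that response, and so underrate the interaction.

With your lead, I would be prepared for a large Tm shift that is nearly identical at every dose. Picomolar inhibitors of this enzyme can plateau from 1:1 onwards, perhaps for that kinetic reason, though it has not been demonstrated. A complete fit over your range would then give a Kd some ten to twenty times that obtained at stoichiometry. You could report several hundred picomolar and think that the lead had missed its target. All three preparations would share the bias.

Please budget for an active-protein measurement and dense sampling between 0.5 and 2 equivalents. State that a continuously rising curve will be fitted whole, whereas one that flattens at one equivalent will be modelled, allowing for ligand depletion, through only the ligand-free Tm and first saturated point.

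Support for this procedure comes from a narrow range of compounds, so add a weaker-binding series at pH 5 with its own unfolding parameters. Use the sulfonamide and zinc-water pKa values to derive an intrinsic Kd at each pH, and make agreement within about twofold the milestone for this aim.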